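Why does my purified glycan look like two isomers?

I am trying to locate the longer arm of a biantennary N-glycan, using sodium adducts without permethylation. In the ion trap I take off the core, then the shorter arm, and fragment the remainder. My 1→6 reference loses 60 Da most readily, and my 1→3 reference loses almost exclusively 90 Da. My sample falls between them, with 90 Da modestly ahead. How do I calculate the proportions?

You may have only one isomer. Your 1→6 reference, with losses of 60, 90 and 120 Da near 5:3.5:1, applies to residues that were never branched or ions that lost the core last. When the final cleavage takes the 3-arm off the branching mannose, a pure 1→6 ion gives about 4:6:1. Subtracting the ordinary pattern from that creates a false 1→3 component worth roughly 30% of the cross-ring signal.

Compare your spectrum with 4 : 6±1 : 1±0.5 instead. Reserve a 1→3 assignment for a 90 Da loss at least five times as intense as each of the other two.

Next, isolate the intact glycan again and swap the steps, so that the short arm leaves first and the core last. A longer 6-arm should now give 5 : 3.5±1 : 1±0.5. Suspect a mixture if the 90 Da loss exceeds the range for the route used but falls short of fivefold dominance. Even a good match cannot exclude a minor isomer.

The numbers are empirical and narrowly tested, so try both orders on a known glycan in your own trap.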